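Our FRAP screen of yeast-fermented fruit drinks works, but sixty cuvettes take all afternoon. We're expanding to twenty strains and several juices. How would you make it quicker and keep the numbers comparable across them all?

Move to 96-well plates with a multichannel pipette. Add 190 µL fresh FRAP reagent to 10 µL sample in triplicate, and read at 593 nm after a fixed ten minutes at 37 °C.

- Degas and spin samples, freeze aliquots, and establish a dilution for each juice.
- Put a Trolox curve, sample colour blanks and the same pooled control on every plate, repeating plates whose control drifts beyond about 10%.
- Randomise strains across plates, with three independent fermentations each.
- Compare each drink with its own unfermented juice, and check sulfite in high scorers, since some yeasts produce enough to raise FRAP.
- Yeast thiols such as glutathione may inflate the phenolics' FRAP signal, differently for each strain and juice. Check a few high and low scorers by CUPRAC, where their signals simply add, and prefer it if rankings differ.

Run a dozen samples in cuvettes and plates before switching. Without a plate reader, use a repeating dispenser and start cuvettes 20 seconds apart so that incubations overlap.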